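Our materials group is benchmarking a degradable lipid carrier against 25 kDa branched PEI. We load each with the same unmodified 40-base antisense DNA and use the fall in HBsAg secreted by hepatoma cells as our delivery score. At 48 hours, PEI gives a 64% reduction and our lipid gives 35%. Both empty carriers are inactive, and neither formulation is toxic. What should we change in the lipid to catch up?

Your benchmark pairs branched PEI with a plain 40-base DNA, a combination that can lower secreted HBsAg by roughly half irrespective of sequence. Empty PEI lacks that activity, so your blanks would miss it. Your lipid may already be ahead.

Before reformulating, load each carrier with an unmodified, single-stranded 40-mer that has no target. Keep the dose and carrier-to-DNA mass ratio equal to those of its antisense partner, and run the pairs across several doses. Support for the size of this effect is limited, so use your measured values.

Redefine each carrier's score as 1 − T/C, dividing the antisense signal by that carrier's own loaded control. Should the PEI control leave 45% of untreated, PEI scores 1 − 36/45, or 20%. Should the lipid control leave 100%, your lipid keeps its 35%. Publish the underlying percentages too, as this correction presumes that the effects multiply.

Back the ranking with fluorescent oligo uptake and loss of target RNA relative to each control. Change the lipid only if it still trails.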